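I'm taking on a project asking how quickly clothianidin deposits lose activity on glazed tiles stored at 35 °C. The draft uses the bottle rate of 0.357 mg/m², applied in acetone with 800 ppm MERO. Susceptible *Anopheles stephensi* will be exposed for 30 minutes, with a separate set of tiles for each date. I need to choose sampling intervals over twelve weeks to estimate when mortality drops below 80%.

Repeated testing might be expected to rub the deposit away, but each date has its own tiles.

Any schedule, though, presumes a high kill on day zero, and our grounds for expecting one come from a different assay with an adjuvant in the mix. Where a compound needs that kind of support, its effective dose may be specific to the way it is presented. I can't establish a baseline by unit conversion.

Conversion would be roughly right for an insecticide in plain acetone. With those that need MERO, tiles fall short of bottles by a factor of about 10 to 200, for no reason yet identified. Our fresh tiles would kill hardly anything. There would be no decline through 80% to find, and if my first reading came after a week, I might blame the heat.

The calendar must therefore begin with calibration. MERO comes first, since going from 800 to 2000 ppm strengthens clothianidin by tens of times on tiles and only a few times in bottles. Those sizes are tentative, but I clearly can't alter the level midway. I'll adopt 2000 ppm if the colony tolerates it alone.

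Next I'll test eight fivefold doses from 500 to about 0.006 mg/m², after one hour of drying, with deaths counted at 24 hours. I'll fill in the transition and choose a dose that just reaches nearly complete kill on independently coated batches. With that dose, MERO level and coating volume fixed, I'll sample on days zero, one, three and seven, then weekly, including freshly coated tiles each time.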